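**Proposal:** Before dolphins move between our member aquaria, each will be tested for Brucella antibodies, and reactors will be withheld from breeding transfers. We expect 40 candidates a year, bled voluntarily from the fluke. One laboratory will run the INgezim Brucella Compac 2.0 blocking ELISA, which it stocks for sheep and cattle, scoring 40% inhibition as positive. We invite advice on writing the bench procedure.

**Review:** The procedure has to allow for a threshold being carried into a new kind of sample, in a test that only asks whether binding was prevented. Tests of this design run happily on almost anything, which makes them look universal. Yet they add together specific and incidental obstruction, and the incidental share tends to grow with the amount of sample.

Left without instructions, the laboratory will presumably use its livestock dilutions. Brucellosis-free dolphins then react at rates of about one in four at 1:5 and one in fourteen at 1:10, probably because their concentrated serum blocks nonspecifically or cross-reacts. You could wrongly withhold some three to nine animals a year.

Please specify a final dilution of 1:20, made as 5 µL serum plus 95 µL diluent, and retain the 40% threshold. This should remove the spurious reactors while still detecting infected animals. Don't go to 1:40 for extra margin, because infections begin to slip through there.

Mark the setting as provisional. Its sensitivity is poorly established, and early or weak responses may be missed, which matters when clearing an animal to travel. Before any transfer depends on it, have the laboratory verify 1:20 against 1:5, 1:10 and 1:40, in duplicate, with culture-confirmed sera and dozens of well-documented negatives.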